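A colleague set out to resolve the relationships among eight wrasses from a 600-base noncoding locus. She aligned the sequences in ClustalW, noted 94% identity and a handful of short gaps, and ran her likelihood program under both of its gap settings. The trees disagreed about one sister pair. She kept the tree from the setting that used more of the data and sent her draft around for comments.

The draft should lead with the gaps-as-missing tree and describe that pair as uncertain. Modeling indels per column uses more information, but it depends on the columns being right. ClustalW packs unrelated bases together, and the model then supplies false insertion and deletion histories. Even sequences this similar can lose the whole topological benefit and a little more, with almost no trace in identity or gap content.

To justify her preference, she should simulate families on known trees, remove the gaps, and realign with her settings, matching her gap lengths and her identity and gap content after realignment. She should run both treatments on the true and realigned versions, convert the rates of correct topologies to 100 × (indel − missing) / max(indel, missing), and bootstrap over trees. Only the realigned value should guide her choice. The default's edge is slight and thinly supported, so it does not disprove her pairing.

She should keep the indel run if she reports relative branch lengths, where it may still be more accurate.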